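Can something be plentiful in a sample and missing from the data?

When plant geneticists locate transposons by PCR and sequencing, one end of an insertion may give abundant reads and the other none. Both ends exist in equal numbers. Their differing sequences probably affect how well they amplify and align.

When neurobiologists profile induced neurons with the first nCounter human microRNA panel, miR-124 can go undetected, although quantitative PCR shows that it dominates. Nobody knows why, and the remaining microRNAs look more important than they are.

Each method has its own consistent blind spots, which a large total signal doesn't fill.

**Exercise**

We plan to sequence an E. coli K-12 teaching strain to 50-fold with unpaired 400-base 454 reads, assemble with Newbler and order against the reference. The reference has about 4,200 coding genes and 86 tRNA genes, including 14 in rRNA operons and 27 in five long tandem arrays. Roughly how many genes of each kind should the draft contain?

**Solution**

Assembly stands between genome and count, just as PCR or the panel stands between sample and signal. Its blind spot is repeats longer than a read, which break contigs. Coding genes mostly lie in unique sequence, so expect about 4,200. The tRNA genes, like the unlucky transposon ends, will be underreported, and could be mistaken for deletions.

The analogies can't supply the amount. It is a known feature of this pipeline that contig-breaking arrays tend to vanish whole, instead of collapsing to one copy of each gene, and that most rRNA-operon tRNAs vanish as well. Subtract both groups completely: 86 − 27 − 14 = 45. This is approximate, since a few survive, and the typical count is about 46. Predict that figure, and keep the same prediction if coverage is doubled.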